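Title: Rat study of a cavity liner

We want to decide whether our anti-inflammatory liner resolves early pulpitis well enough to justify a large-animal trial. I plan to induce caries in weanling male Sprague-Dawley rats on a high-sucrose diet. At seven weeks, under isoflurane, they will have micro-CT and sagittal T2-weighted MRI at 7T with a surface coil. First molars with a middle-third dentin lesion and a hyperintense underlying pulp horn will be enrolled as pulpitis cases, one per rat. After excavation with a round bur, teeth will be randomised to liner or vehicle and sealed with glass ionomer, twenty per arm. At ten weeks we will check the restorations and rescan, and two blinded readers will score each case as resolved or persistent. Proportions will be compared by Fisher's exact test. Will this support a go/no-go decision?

Everything in the final comparison comes from a bright spot on a T2-weighted image, so I need to work out what produces that brightness and what removes it. Healthy pulp is already water-rich and bright, especially in young rats, and rigid dentin leaves little room for swelling. A rat pulp horn is, at a rough estimate, one or two tenths of a millimetre across, thinner than a typical slice even at 7T. Its intensity will depend heavily on how much dark dentin shares the voxel, and fluid in the carious lesion may add signal. Micro-CT confirms lesion depth but cannot establish inflammation, so enrolled teeth may not have pulpitis.

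After treatment, the signal could fade because inflammation resolves. It could also fade because tertiary dentin fills the horn, the pulp becomes fibrotic, or dead tissue dries out. Replacing wet carious dentin with glass ionomer changes the same voxels. Conversely, a healthy, recovered pulp could stay bright and be scored as persistent. A liner that merely stimulates mineral deposition, or even damages the pulp, could therefore beat the vehicle. Randomisation and blinded reading cannot remove an error caused by the treatment itself.

Other concerns seem smaller to me. Drilling injury and the glass ionomer are common to both arms, lost restorations will be detected, and using one tooth per rat avoids clustering. Twenty per arm can reveal only a large benefit, but that is defensible for this decision.

I am quite confident that the plan as written risks a wrong decision in either direction, and I would make two changes. First, I would examine a separate group histologically at seven weeks to confirm that lesions selected by micro-CT overlie inflamed, vital pulp, then enrol on that criterion. Second, I would make histology at ten weeks the primary outcome, scoring inflammation, necrosis and tertiary dentin separately, with resolution defined as vital pulp containing little or no inflammatory infiltrate.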